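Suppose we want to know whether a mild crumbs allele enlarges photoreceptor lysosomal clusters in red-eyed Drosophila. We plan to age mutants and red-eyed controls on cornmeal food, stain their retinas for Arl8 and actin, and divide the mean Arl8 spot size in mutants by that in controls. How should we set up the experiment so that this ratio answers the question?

Both sizes can depend on the lighting, L, so the ratio is R(L) = mutant(L)/control(L).

In white-eyed mild crumbs flies, the change requires light, so darkness gives R ≈ 1. Constant bright light produces clusters in controls, again giving R ≈ 1. Bright days with dark nights can give R > 1. Hence one ratio near 1 cannot exclude a defect.

For pigmented eyes, this masking is a risk to test. Pilot five days of 12-hour light and 12-hour darkness, at usual brightness and at 2,100–2,500 lux. Inspect actin, because some mutants degenerate even on cycles. Choose the dimmest setting that separates the genotypes without damaging rhabdomeres.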